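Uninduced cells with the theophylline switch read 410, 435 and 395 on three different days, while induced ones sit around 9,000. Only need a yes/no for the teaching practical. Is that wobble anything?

No. Your readings vary by about 5%, which is normal from day to day and tiny beside a roughly 22-fold induction. The switch is fine to use for the practical.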